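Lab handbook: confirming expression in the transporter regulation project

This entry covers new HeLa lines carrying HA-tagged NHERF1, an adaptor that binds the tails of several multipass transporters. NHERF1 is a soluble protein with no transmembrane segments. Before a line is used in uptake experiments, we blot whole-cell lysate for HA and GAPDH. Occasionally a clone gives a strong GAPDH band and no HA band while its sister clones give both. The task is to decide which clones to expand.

Use the standard heated preparation. Very hydrophobic multipass proteins can be lost from a blot even after 37°C in sample buffer, which is why they merit a room-temperature aliquot. Here the antibody detects a soluble adaptor, so that precaution is unnecessary, whatever its binding partners are.

1. Wash and collect each clone, untagged HeLa cells and a known positive line. The controls reveal background bands and confirm that detection works.
2. Resuspend the cells and add an equal volume of 2× reducing Laemmli buffer, which lyses them and unfolds their proteins.
3. Heat at 95°C for five minutes. This completes denaturation and helps to thin the lysate.
4. Run equal amounts, transfer, and probe for HA and GAPDH. Even loading allows a fair comparison between clones.
5. Take a longer exposure of any blank lane, so that weak expression is not overlooked.
6. Expand clones with a clear specific band. If the controls worked, score blank clones as having no detectable expression and set them aside. Check the construct and transcript if one is needed, since a cooler preparation is unlikely to change the answer.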